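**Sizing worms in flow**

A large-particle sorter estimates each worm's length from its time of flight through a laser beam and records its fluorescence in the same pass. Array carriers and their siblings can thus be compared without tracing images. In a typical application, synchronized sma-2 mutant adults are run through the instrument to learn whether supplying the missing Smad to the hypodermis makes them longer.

Drive the Smad with elt-3 first. The collagen promoters rol-6 and dpy-7 may yield no lengthening despite working in hypodermis, and counting more worms cannot cure that false negative.

Also run lines carrying pharyngeal constructs (myo-2 plus marg-1) with and without the hypodermal one. Compare their gains, calculated from calibrated lengths as 100 × (carrier mean / sibling mean − 1). A construct that is ineffective alone may add considerable growth, suggesting that its tissue contributes. Experience with these promoters is mixed, so verify their order with matched constructs on your sorter.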